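A test often depends on one small feature, which can persist when the specimen is long dead. Formalin kills the algae that live in corals, yet those alive at fixation reportedly go on excluding trypan blue, while those already dead turn blue. Nobody knows why, but dismissing the stain throws away usable information.

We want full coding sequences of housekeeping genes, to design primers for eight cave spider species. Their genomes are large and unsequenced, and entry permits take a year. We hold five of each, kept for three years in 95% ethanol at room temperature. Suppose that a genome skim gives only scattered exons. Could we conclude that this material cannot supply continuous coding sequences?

That inference would count an untried measurement as a failed one, merely because the sample is preserved. Ethanol is our counterpart of formalin, and transcript fragments are the feature that lasts, probably through dehydration. Introns scatter exons even in fresh DNA, whereas spliced RNA joins them, so we would be applying for permits prematurely.

Such spiders can still yield transcriptomes containing roughly 90% of BUSCO genes, with thousands of single-copy genes in common. Try them first, although no particular gene is guaranteed.

1. Keep a voucher, and powder one blotted, whole spider over liquid nitrogen.
2. Extract RNA in 900 µl of TRIzol with 8 µl of glycogen.
3. Amplify cDNA by a low-input protocol, sequence it, and assemble with Trinity.
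4. Remove prey and microbial transcripts, and check each target's completeness before designing primers.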